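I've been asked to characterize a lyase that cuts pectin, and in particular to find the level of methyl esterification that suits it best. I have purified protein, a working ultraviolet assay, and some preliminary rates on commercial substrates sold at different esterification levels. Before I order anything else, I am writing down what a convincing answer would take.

Each product has its own chain length, which might explain rates better than esterification does. I therefore need about fifteen pectins, with methylation measured and molecular weight determined by size-exclusion chromatography. Provided those properties aren't strongly correlated, I can standardize both and regress rate on methylation, its square and size to see which matters for this enzyme.

An advantage in dilute substrate can also disappear or reverse near saturation, because methyl groups often act mainly on Km. I'll fit Michaelis–Menten curves on size-matched pectins between 0.01 and 2 mg/mL, and believe a preference only when both analyses agree.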